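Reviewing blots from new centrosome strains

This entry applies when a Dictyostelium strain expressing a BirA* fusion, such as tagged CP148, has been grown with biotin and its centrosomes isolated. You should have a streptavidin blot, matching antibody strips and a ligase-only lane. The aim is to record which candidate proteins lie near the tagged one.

1. Discount control bands, including the carboxylases near 77 and 80 kDa, because these carry biotin naturally.
2. Check each protein's labeling history before ranking it, because poor biotin acceptance can override closeness. Expect γ-tubulin to stay faint even when it carries the ligase.
3. Retest any present but unlabeled candidate as the bait, since it can deliver biotin without receiving much.
4. Record a probable poor substrate if it labels the original bait strongly but itself and its endogenous copy weakly. One specific positive direction supports proximity, whereas two negatives leave the question open.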